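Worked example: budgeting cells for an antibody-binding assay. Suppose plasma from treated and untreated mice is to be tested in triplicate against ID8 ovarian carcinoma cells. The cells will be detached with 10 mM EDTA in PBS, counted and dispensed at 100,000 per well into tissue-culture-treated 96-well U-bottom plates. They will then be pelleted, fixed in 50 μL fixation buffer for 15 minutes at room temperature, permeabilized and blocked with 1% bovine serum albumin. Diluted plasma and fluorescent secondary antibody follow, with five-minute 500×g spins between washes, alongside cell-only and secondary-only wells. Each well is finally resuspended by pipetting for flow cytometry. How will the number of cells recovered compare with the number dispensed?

Let's follow one ID8 cell. It normally lives attached, and EDTA releases it with its surface proteins intact. We then put it onto plastic treated to encourage attachment, with no blocking protein mentioned yet. It settles while we fill the plate, and the spin presses it against the bottom. Any remaining EDTA restrains its integrins, but does little to stop nonspecific adsorption.

Now it spends fifteen minutes in fixative. Unless we have thoroughly resuspended it, its proteins are crosslinked while it lies against the plastic and its neighbours. Albumin arrives too late to prevent that contact, and pipetting may no longer release it. How many cells could this affect? At roughly 15 μm across, 100,000 cells cover about 18 square millimetres, comparable to the well bottom, so a large share can touch plastic.

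If our cell stays free, permeabilization makes it pellet less reliably, and each wash risks discarding it. Losing a rough 10% over each of six spins would leave only about half. Cell-only and secondary-only wells suffer both losses too, so their fluorescence can look perfectly normal.

We should expect far fewer cells than we dispensed, probably well under half and possibly too few to analyse, although the exact yield needs a pilot. We should fix and permeabilize in suspension in polypropylene tubes, block, recount and then dispense into polypropylene or low-binding plates, spinning fixed cells at about 800×g. Counting a trial well's recovery and inspecting its emptied bottom will set the budget before we use any plasma.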